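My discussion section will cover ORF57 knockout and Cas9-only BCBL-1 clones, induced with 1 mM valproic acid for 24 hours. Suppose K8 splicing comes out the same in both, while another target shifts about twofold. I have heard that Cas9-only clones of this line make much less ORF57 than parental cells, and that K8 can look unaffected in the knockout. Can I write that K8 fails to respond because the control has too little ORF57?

No. You can say plainly that induced Cas9-only BCBL-1 clones express much less ORF57 than parental cells and still support lytic replication, though the reason for the drop is unknown. Your comparison would therefore be between low ORF57 and none. Such a control could conceivably miss less sensitive targets, but for K8 the likelier explanation is that other factors keep splicing going in the knockout.

Your twofold shift would stand, as low controls do reveal real changes of that size. It would not settle anything about K8.

To tell the explanations apart, the key addition is parental BCBL-1. Give it the same valproic acid treatment at the same time as both clones. Blot ORF57 against a dilution series of parental lysate, including an induction marker. Then measure K8 and several other established targets by RT-PCR in all three. Report fractions, such as 100 × inclusion/(inclusion + exclusion), so that a change in transcript amount is not mistaken for a change in splicing.

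Your explanation gains ground if the control is low and only parental cells splice K8 differently from the knockout. In that event, try restoring ORF57 in the knockout at increasing doses up to the parental level. If K8 follows, repeat the comparison with a control near that level, or with parental cells if no clone gets there.

If all three splice K8 alike, or your control turns out to match parental expression, pursue compensation. The ORF57 blot cannot show it. Acute depletion in parental cells is the first thing worth attempting, since they have little time to adapt. To argue that ORF57 has little influence under these conditions, you would need that test to be negative too, with a parental-level control and responding known targets.

For the result you suppose, write: "K8 splicing did not differ between the clones, probably reflecting compensation in the knockout, although low ORF57 in the control may contribute."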